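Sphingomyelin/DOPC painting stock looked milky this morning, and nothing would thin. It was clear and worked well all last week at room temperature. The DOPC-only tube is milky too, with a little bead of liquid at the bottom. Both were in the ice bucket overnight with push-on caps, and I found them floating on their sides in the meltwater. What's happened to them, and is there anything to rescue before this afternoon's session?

Meltwater almost certainly leaked past the caps. The bead is water, which sinks in decane and similar solvents, and the milkiness is a lipid-stabilised emulsion that won't thin properly. Sphingomyelin can come out of solution in the cold, but that wouldn't explain the DOPC tube or the bead.

I'd discard both and make fresh stocks, which takes about 90 minutes:

- Let your parent lipids reach room temperature before opening, then dispense your usual amounts into clean, dry glass vials.
- Dry under nitrogen, then under vacuum for 30 to 60 minutes.
- Add fresh solvent to last week's concentration. Warm the sphingomyelin mix to 40 to 45 °C briefly if needed, and check that it stays clear on cooling.
- Meanwhile, clean and dry the cup and anything you painted with this morning, then prime the aperture with fresh stock.

If you have no spare lipid, a rescue is possible, though ice bucket water is dirty and some lipid may have leaked out:

- Transfer the milky phase to glass, leaving the bead behind. Spinning alone is a poor fix, because hydrated lipid can separate out with the water.
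- Add several volumes of ethanol or isopropanol and evaporate under nitrogen with gentle warming. Repeat, then dry under vacuum for at least an hour. Decane evaporates slowly, so this may take longer than starting afresh.
- Redissolve in slightly less than the original volume and use it only if it is clear. Keep it for practice or pilot work, since the concentration and ratio are now uncertain.

Paint DOPC alone first this afternoon. If it thins to your usual capacitance and seal, move on to the mixture. If fresh DOPC also fails, clean the aperture again and replace the buffer.

In future, use glass vials with PTFE-lined screw caps, kept upright. Room temperature is fine during the day, and for longer storage keep them under argon or nitrogen at −20 °C, warming fully before opening.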